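Dear Idris,

To check that steel is free of prions, people look for protein that withstands a protease and comes out smaller. Steel-bound protein may withstand it with no size change, possibly because its cutting sites are covered, and so gets overlooked.

Likewise, people seek claudin-23 at its predicted position on a blot. In colon cells it can run several times larger, probably as a stable assembly, and anyone who ignores high bands declares it absent.

Each definition is narrower than the thing it defines.

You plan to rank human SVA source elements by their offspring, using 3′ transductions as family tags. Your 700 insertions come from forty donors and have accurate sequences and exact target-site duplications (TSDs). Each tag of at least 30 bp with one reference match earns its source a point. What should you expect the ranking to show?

Your length and match requirements act like the expected shift and band position. Expect missing offspring, unevenly distributed. A prolific source with transduced descendants already in the reference could score nothing, because its tag matches them too.

Real tags can also be as short as 9 bp, often just the source's TSD. Keep these, shortlist sources by shared variants, and award a point when the bases match immediately beyond a source's tail. For multiple hits, remove probable descendants, marked by a following poly(A) or a TSD pair enclosing both segment and SVA. Credit the source at the remaining origin, and rank with and without the short calls.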